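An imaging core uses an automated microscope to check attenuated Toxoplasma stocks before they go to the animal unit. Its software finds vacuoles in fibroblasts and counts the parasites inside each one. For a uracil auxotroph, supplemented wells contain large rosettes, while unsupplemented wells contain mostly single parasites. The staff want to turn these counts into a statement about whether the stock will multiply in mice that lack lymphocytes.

Each vacuole normally starts with one parasite. If parasites double r(c) times per day at uracil concentration c, the count after t days is approximately N = 2^(r(c)t).

The existing wells measure r at zero and at saturation. In a mouse, however, net doublings are roughly (r(h) − k)t, where h is the available uracil and k is clearance in halvings per day. Neither well supplies r(h). When immunity is weak, k is small, and a surplus of just 0.3 doublings daily gives about tenfold growth in twelve days. No reversion is required.

Because h is unknown, the useful question is whether the stock begins growing on less uracil than a strain the host tolerates. Strains that look alike at both extremes can differ greatly here. ΔompdcΔup starts near 1 µM and can kill Rag1−/− mice at high doses, while the reportedly tolerated cps1-1 starts near 30 µM. The procedure follows from this.

1. Filter fresh tachyzoites of the stock and the tolerated reference. Wash twice, since carryover raises c.
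2. Infect at a multiplicity of 0.1 for one hour without uracil, then rinse, so that vacuoles share a starting time.
3. Set duplicate wells to zero and to twofold concentrations spanning 0.25–512 µM.
4. Image at 32 hours and average 50 random vacuoles per well, in three independent experiments.
5. Plot N against c, locating the first rise above baseline and the plateau. Extend the range if necessary.

Treat a low micromolar onset, or one far below the reference, as predicting slow growth in mice, and choose the stricter strain if that is unacceptable.

This argument supplies no safe cutoff, and host rescue remains unproven. Check the actual dose and genotype for at least four weeks, with wild-type controls and humane endpoints. Count extracellular parasites and infected cells through day 12, compute log2(recovered/inoculated), and reculture with and without uracil to detect revertants. Assay serum IFN-γ, IL-12 and IL-10 too, because burden alone does not determine survival.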